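Changing one lysine in the enzyme LKB1 gives a "kinase-dead" protein that cannot slow tumour growth, yet restores gene expression in cells lacking LKB1. Expression therefore seems to need no kinase activity, when it probably needs only the little that the mutant retains.

Primers chosen to amplify bacterial genes and reject plant ones are similarly imperfect. Related genes in chloroplasts and mitochondria are so numerous that a plant sample can still yield almost entirely host reads. Both cases turn a small residue into a large result.

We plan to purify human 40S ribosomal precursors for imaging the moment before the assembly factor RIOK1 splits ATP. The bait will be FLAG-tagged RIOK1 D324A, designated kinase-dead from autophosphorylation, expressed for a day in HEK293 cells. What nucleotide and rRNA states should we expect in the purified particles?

The trap relies on a small alteration stopping a reaction completely. Such alterations often just reduce it, which matters wherever a little is enough.

- **The barrier:** D324A corresponds to the lysine change and the selective primers.
- **The leak:** ATP splitting corresponds to residual phosphorylation and host amplification.
- **Why it counts:** One event could change a whole particle, closer to LKB1's probable low threshold than to template abundance.

We therefore risk labelling a late state as an early one.

Analogy cannot say which state, but structural evidence suggests an answer. Expect much of the rRNA to be mature, with D324A apparently holding ADP and a phospho-aspartate. It probably splits ATP and fails at product release, which ordinary ATPase assays could mistake for inactivity. Maturation would thus not prove catalysis unnecessary.

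To enrich uncleaved particles, deplete the ribosomal protein RPS26. Measure their mature rRNA fraction, and fit both ATP and ADP plus phospho-aspartate to the map before naming the state.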